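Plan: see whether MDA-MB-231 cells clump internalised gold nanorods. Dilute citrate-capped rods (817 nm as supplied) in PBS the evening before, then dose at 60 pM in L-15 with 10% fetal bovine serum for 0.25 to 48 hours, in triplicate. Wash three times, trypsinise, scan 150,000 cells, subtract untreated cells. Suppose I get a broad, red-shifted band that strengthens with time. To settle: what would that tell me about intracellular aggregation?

The obvious reading is that rods accumulate in endosomes and pack closely enough for their plasmons to couple, broadening and red-shifting the 817 nm band.

However, the rods may have clumped before meeting a cell. Citrate stabilises them only by charge repulsion, and the roughly 150 mM salt in PBS screens that charge, typically causing aggregation within minutes to hours. Mine would sit there overnight without protein. Serum can protect dispersed rods, but will not reliably separate existing clumps. These would settle onto the cells and be taken up, giving a broad, shifted band that grows with time. Washing and subtracting untreated cells would not correct for this.

I should dilute the rods in water, coat them with serum protein, and only then add them to medium. Their spectrum should stay narrow in cell-free complete L-15 over 48 hours, and electron microscopy can confirm that any clusters are inside cells.

As planned, the band would show cell-associated aggregates, probably formed largely in the PBS. It would not establish that the cells clumped them.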